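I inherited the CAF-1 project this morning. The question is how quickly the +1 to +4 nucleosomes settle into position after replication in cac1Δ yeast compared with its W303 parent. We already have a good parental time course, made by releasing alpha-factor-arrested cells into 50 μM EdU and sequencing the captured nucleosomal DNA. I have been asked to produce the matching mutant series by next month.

Matching the protocol won't match the physiology. EdU that the parent tolerates can leave cac1Δ struggling through S phase with an active checkpoint, and waiting longer won't relieve that. The evidence is qualitative, so I'll compare DNA content and Rad53 phosphorylation with and without EdU.

For the time course, I need to run both strains by density transfer. I'll make their DNA uniformly heavy using ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, synchronize, and release into light, EdU-free medium. After fixation, MNase digestion and DNA purification, CsCl gradients will separate replicated heavy-light fragments from unreplicated heavy-heavy ones for sequencing.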